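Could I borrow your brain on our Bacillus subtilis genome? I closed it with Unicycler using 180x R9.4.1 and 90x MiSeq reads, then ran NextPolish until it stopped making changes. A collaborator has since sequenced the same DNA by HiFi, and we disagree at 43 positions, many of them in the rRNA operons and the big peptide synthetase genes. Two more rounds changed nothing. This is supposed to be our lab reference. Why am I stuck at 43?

Most of those 43 are probably errors in your assembly that need long-read polishing. Unicycler builds from the short-read graph, where near-identical rRNA operons and peptide synthetase modules can collapse into one consensus. MiSeq reads can't be placed uniquely there, so polishing can preserve or even introduce the wrong copy's bases. Convergence only means NextPolish has nothing more to change.

To check, map the HiFi reads to your assembly with minimap2 (-ax map-hifi) and inspect the sites in IGV, using reads anchored in unique flanking sequence. If your nanopore reads also favour the HiFi base, that settles it. Homopolymer indels are the second possibility, and either platform can get those wrong, so let uniquely mapped MiSeq reads decide. Sites with two well-supported alleles may reflect a mixed culture.

Run Medaka once on the Unicycler assembly, with the model matching your basecaller, then up to four NextPolish rounds. Medaka can repair repeats but may add thousands of errors, mostly homopolymer indels that NextPolish removes, so judge only the final sequence. Compare against your collaborator's with dnadiff, and most of the 43 should be gone.

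For the lab reference, I'd still ask for the HiFi reads, assemble 50 to 100x with Flye (--pacbio-hifi) or hifiasm, and confirm that the structure matches yours. Keep any small plasmids from Unicycler, since HiFi size selection can lose them. On that assembly, run Polypolish once, inspect any changes, and skip NextPolish.

If you can't get those reads and errors persist, assemble your nanopore data with Autocycler or Trycycler, then run Medaka, Polypolish and Pypolca with --careful.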